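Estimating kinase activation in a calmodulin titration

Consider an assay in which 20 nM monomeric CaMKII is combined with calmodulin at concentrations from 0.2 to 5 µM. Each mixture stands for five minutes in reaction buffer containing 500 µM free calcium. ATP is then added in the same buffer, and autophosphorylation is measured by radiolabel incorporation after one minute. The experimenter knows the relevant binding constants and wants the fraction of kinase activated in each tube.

The 500 µM free calcium settles the choice of model, because it saturates both lobes well before ATP arrives and remains available throughout. Equilibrium estimates can run about a hundredfold above kinetic predictions of autophosphorylation when calcium is scarce and the response lasts only seconds. Neither condition applies to this titration.

The standard treatment is therefore appropriate. Calculate fully loaded calmodulin, CaM4, from the Adair-Klotz equation, which here returns almost the whole pool. Since calmodulin greatly exceeds kinase, the activated fraction is [CaM4]/(Kd + [CaM4]), where Kd describes CaM4 binding to kinase.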